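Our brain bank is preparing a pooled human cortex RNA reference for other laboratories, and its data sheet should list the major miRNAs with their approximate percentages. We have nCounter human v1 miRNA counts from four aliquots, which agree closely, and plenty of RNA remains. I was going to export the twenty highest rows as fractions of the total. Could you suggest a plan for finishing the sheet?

That export could omit a major miRNA and overstate all twenty percentages. Cortex should be rich in miR-124, which v1 can miss. The evidence is narrow and comes from cultured cells, so check your material.

Run qRT-PCR for miR-124, other expected brain miRNAs reading near background, and two anchors quantifiable on both platforms. For each missed species and aliquot, calculate anchor counts × 2^(anchor Cq − target Cq). Average across anchors, substitute that value, and recalculate the total and all percentages. Mark substituted entries as approximate and qPCR-derived.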